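A muscle physiologist would naturally assume that buffer with glucose and amino acids feeds an isolated mouse muscle well enough. Stretch the muscle, and its growth signals do switch on. Yet protein synthesis doesn't detectably rise, as it does in complete culture medium. Extra nutrients may explain this, although nobody knows which.

An immunologist might likewise expect mouse B cells to manage a few hours without serum, so long as their stimuli remain. But fewer switch to making IgE antibodies, because serum also carries glucocorticoid hormones. Switching to another class, IgG1, looks normal throughout.

Both people have simplified a medium, and both have a reassuring indicator that misses what was lost. Now try a fermentation.

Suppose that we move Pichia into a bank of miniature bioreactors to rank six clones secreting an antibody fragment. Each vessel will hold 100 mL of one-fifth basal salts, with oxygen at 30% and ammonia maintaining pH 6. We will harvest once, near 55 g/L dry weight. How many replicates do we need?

Again we have a reduced recipe and high demand. Any resulting shortage will recur in every replicate, so averaging won't remove it. Our dilute salts are the muscle's buffer, and our steady pH trace is the normal IgG1. Behind it, the starting ammonium covers only about 12 g/L of cells, and the controller needn't maintain that reserve. We might discard our best clone.

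Here the resemblance ends, because Pichia can also destroy what it has already made. In ordinary fermenters with these salts, proteolysis can strike suddenly and take everything, probably following nitrogen starvation. Even daily checks may be too late. I would suspect the same in miniature, so put about 5 g/L ammonium chloride into every vessel before adjusting pH. Pilot one clone in several vessels, following ammonium and reducing gels every few hours. If the product stays intact, calculate your replicate number from the variation among those vessels.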